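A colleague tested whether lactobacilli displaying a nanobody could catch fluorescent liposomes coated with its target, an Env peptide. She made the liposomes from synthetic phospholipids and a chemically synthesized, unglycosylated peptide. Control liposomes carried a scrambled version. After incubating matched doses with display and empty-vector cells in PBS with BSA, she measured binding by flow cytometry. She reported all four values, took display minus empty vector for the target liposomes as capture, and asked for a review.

A hurried review demanding a repeat with competing sugar would reject a sound measurement. That precaution belongs to cell-derived enveloped particles, where Env-deleted controls can stick more than Env-bearing particles and exaggerate background. The likely cause is producer-cell glycoproteins attaching to bacterial lectins, and 50 mM methyl-α-D-mannopyranoside reduces the sticking. Her liposomes are wholly synthetic and carry no glycans, so there is no such attachment to compete away. Her buffer is appropriate, and the scrambled peptide checks specificity. She should keep the empty-vector subtraction and report the result as it stands.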